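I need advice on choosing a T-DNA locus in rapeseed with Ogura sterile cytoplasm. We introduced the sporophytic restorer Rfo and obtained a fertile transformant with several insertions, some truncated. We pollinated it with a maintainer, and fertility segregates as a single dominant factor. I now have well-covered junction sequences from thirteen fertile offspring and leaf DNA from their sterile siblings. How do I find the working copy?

Most people would keep insertions shared by every fertile plant, and you should too. That rule fails in CMS-S maize, where many loss-of-function mutations rescue individual pollen grains and each cross selects new ones. Your plants depend on a supplied functional gene, and the maintainer's pollen needed no rescue, so that selection is absent. Require all thirteen, resolving doubtful calls by PCR. Then check that the sterile siblings lack the insertion and that its cassette is intact. A verified fertile noncarrier counts against that locus.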